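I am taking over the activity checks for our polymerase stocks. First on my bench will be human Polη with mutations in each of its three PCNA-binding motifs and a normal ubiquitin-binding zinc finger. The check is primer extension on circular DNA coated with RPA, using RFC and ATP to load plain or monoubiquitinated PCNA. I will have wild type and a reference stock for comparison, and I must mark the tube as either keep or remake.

A quick verdict would blame weaker clamp lanes on bad protein and send me off to remake it. Yet both forms of PCNA push this mutant below its clamp-free level. The zinc finger cannot give net stimulation with every PIP motif gone.

So I will read the mutant against its own no-clamp lane, making sure that lane is bright enough to show a fall and agrees with the reference. Wild type must be stimulated, or I fix the assay first. With those checks met, a drop with both clamps means I write "keep."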